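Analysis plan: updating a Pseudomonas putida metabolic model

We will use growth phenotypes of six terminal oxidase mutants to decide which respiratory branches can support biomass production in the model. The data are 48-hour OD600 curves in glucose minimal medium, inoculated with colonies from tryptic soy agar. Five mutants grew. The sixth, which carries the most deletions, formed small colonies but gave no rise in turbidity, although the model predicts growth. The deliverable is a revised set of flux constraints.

No constraint will be changed until the sixth strain has been retested from glucose minimal agar. Its inoculum changed nutrition and physical format together, and a respiratory mutant can fail at that transfer despite being able to grow in the broth. Fitting the flat curve could make the model disable a sufficient branch.

1. We will solidify the assay medium, including supplements, with about 1.5% agar and passage mutant and wild type on it once.
2. Broth will be inoculated at equal density from this agar and from tryptic soy agar, with three independent cultures per strain and route. We will follow OD600 and viable counts.
3. Growth only from minimal agar will be attributed to culture history, provided that sequencing against the parent stock reveals no suppressor. Rates for the whole panel will then be remeasured by that route before fitting.
4. Failure from both agars, with normal wild-type growth, will support a constraint specific to this medium.

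The precedent is qualitative and comes from one Bordetella mutant background, so the retest will decide whether it applies to P. putida.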